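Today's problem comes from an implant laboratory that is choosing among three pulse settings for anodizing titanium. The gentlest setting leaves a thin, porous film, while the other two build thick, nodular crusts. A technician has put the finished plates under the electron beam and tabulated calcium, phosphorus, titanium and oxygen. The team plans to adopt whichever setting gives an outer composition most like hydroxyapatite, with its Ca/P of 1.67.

Ask yourselves what that beam saw. At 12 kV it reaches roughly 1 to 1.5 µm into dense apatite, so in the thin film it blends different layers. On the crusts, bumps may absorb phosphorus X-rays, although that explanation is untested. Readings from above can exceed sectional ones by up to about 0.5, and unequal shifts can change your winner.

So we look from the side. Cut each plate at right angles, embed it in conductive resin, polish it, and confirm that the edge is intact. Record at least three EDS line scans outward from the metal. Where titanium falls and calcium and phosphorus plateau, you have entered the outer layer. Where those two collapse, you have reached the surface.

Now average the last 2 µm of solid coating, stopping short of the inner layer. For a one-micrometer film, take just 0.5 µm. Mean calcium over mean phosphorus, in atomic percent, gives each scan's ratio. Compare the settings by mean and spread. Nobody has established the absolute accuracy, so see whether diffraction supports your choice.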